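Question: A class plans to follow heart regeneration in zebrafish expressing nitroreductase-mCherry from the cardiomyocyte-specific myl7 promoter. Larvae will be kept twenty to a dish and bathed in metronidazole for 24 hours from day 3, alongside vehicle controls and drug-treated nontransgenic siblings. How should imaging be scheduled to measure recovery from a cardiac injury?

Model answer: A treatment given everywhere is being used to injure one place. That confounds results when susceptible cells also live elsewhere, because all are exposed. With a driver such as gfap, bathing hits the nervous system too, whereas caudal vein injection can deplete the heart without detectable retinal loss, probably because the drug arrives there before dispersing.

Here, though, myl7 confines the enzyme to heart muscle. The promoter already supplies the selectivity, and the nontransgenic siblings cover general drug toxicity. Bathe as planned, image before treatment and at washout on day 4, then image daily for about four days, comparing with controls of the same age.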